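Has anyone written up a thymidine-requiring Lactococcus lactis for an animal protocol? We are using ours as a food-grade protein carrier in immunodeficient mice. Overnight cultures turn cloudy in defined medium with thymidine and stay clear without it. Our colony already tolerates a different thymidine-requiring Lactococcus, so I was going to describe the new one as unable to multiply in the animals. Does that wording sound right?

That wording goes beyond your data. Traces of thymidine in a mouse could support growth without any reversion, and your two strains may need different amounts. Wash both, inoculate a twofold thymidine series with a zero control, and compare the lowest concentrations that increase viable counts. If the new strain starts much lower, assume it can multiply in vivo, or use the stricter one. There is no validated cutoff to borrow. Pilot your dose in those mice for at least four weeks, with wild-type controls and humane endpoints, and count recovered bacteria on plates with and without thymidine.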